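A drug given to interrupt one process may disturb another, and if both move your measurement, the intended target gets the credit for both.

Take autophagy, the cell's recycling system. We measure it by blocking digestion and counting the fluorescent spots that build up. With long exposures, counts change even in mutants incapable of autophagy, possibly because the drug disturbs other processes. Any extra spots get booked as recycling.

Or take Arabidopsis buds, dosed repeatedly with potassium iodide to remove hydrogen peroxide. Their petals also show more superoxide signal, for reasons unknown, so a change in cell shape could belong to either oxidant. These cases share a problem of attribution, whatever their chemistry. Now let us turn to blood vessels.

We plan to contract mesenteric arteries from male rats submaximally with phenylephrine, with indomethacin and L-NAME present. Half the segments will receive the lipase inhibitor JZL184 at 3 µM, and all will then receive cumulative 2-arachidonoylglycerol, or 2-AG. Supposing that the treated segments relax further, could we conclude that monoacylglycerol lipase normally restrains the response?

Again we have one treatment and a readout with several inputs. Lost tension is our spot count, and it carries no record of what produced it. JZL184 above 300 nM has been reported to relax these arteries without any added 2-AG. Nobody knows why, and the size is undocumented, but it could manufacture the very result we hoped for. So we could not draw that conclusion.

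You can use only as much inhibitor as leaves tone alone. Give 300 nM JZL184, or 30 nM of a second inhibitor, MAFP, for 40 minutes. Both bind covalently, so inhibition accumulates, and these doses do enhance relaxation to 2-AG. First follow each inhibitor alone against vehicle for as long as a curve takes, and go lower if the contraction sags. Then look for potentiation with both.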